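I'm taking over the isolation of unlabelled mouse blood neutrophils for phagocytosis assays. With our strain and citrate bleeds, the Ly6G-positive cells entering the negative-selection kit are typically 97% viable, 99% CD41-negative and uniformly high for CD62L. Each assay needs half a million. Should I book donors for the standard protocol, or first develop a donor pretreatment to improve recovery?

The kit sends part of every sample to waste, so I should ask whether some of my cells are tied to things that it removes. That is a real concern with mouse neutrophils. They often carry platelets, which reduces recovery, probably because selection takes away the whole aggregate. Where that happens, depleting the donors' platelets before bleeding can raise yield considerably.

It requires a substantial share of neutrophils to have platelets on them, however. CD41 marks platelets, and 99% of our neutrophils lack it on entering the kit. Even losing every aggregate would cost about one cell in a hundred.

The standard protocol it is. I'll use untreated mice, run the kit as written, and book donors by dividing half a million by our usual yield per bleed.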